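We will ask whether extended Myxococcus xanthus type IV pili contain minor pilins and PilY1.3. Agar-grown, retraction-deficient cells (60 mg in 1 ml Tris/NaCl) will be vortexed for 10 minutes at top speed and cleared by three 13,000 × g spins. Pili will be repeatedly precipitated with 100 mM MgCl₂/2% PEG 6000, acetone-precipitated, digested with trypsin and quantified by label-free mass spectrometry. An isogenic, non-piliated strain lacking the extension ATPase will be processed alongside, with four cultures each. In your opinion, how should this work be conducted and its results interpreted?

Let's draw two places these proteins could sit: in the extended fibre, or in the priming complex of the envelope machine. Could vortexing release machines that then precipitate with pili? They span both membranes and are anchored to peptidoglycan, so release requires envelope damage, whereas exposed fibres shear easily. Our extension ATPase mutant also still builds machines containing priming complexes. To mislead us, release would have to be substantial and specific to piliated cells, and we would see PilC, PilM, PilN, PilO and PilQ enriched comparably. That is unlikely.

Next, consider abundance. A fibre several micrometres long holds thousands of PilA subunits but perhaps one tip complex, so we expect weak signals, and a missing minor pilin would not prove absence.

We can proceed as planned, keeping the control in the same retraction-deficient background. We process equal cell masses and load equal preparation volumes, since equalising total protein would inflate the nearly empty control. We identify paralogues by unique peptides and track machine and cytoplasmic proteins. If minor pilins and PilY1.3 are consistently enriched with PilA while those markers stay near background, we conclude that they are components of extended pili, which is the likeliest outcome. Placing them at the tip would require imaging.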